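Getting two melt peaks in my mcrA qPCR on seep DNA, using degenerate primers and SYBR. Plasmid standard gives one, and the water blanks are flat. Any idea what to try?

My best bet is real mcrA diversity. Seeps often hold several ANME and methanogen groups whose amplicons differ in GC and melt separately, whereas your plasmid contains just one sequence. Run the products beside the standard on a 2% gel to find out.

- One band of the expected size points to sequence variants. Keep the assay, and confirm by cloning or amplicon sequencing, since direct Sanger reads will be mixed.
- An extra band or smear suggests off-target priming. Try an annealing gradient up to about 6 °C above your current setting, or use less primer. Choose the mildest change that works, because stringency also costs you real variants.
- A fuzzy band below 100 bp, usually melting below 80 °C, suggests primer dimer, though your flat blanks make that less likely. Use a hot-start mix and read fluorescence in an added step between the two melting temperatures.

If both peaks are mcrA, count them together as total copies. If one is off-target, those counts are inflated and need rerunning, with clade-specific primers or a probe assay as your fallback.

Include a tenfold sample dilution on the next plate too. Seep extracts often inhibit PCR, and a shift well under 3.3 cycles will reveal it.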